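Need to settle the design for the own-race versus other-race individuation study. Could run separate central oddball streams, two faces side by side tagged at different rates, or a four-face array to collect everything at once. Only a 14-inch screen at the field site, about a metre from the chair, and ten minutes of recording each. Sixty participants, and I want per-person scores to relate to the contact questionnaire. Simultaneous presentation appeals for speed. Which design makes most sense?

I'd run separate central streams. Your screen spans only about 18 by 10 degrees, so simultaneous faces would be small or off-centre, weakening responses. A two-by-two array forces faces below 5 degrees, where identity responses are often too weak for per-person scores. Any preference for looking at one race would also masquerade as better individuation. Side-by-side tagging is better only for studying attentional competition.

Use 6 Hz, with an identity change every fifth image and faces about 12 cm tall (roughly 7 degrees, where individual detection levels off), varying in size by ±20%. Fixation just below the nasion is a reasonable default. Run four 60-second sequences per race, interleaved and counterbalanced, with matched luminance and contrast and a new base identity each time.

Sum baseline-corrected oddball harmonics over preselected occipitotemporal channels. Pilot the split-half reliability of the own-minus-other difference, since sixty people gives 80% power only for correlations around 0.35. Recruiting across a wide range of contact will help.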